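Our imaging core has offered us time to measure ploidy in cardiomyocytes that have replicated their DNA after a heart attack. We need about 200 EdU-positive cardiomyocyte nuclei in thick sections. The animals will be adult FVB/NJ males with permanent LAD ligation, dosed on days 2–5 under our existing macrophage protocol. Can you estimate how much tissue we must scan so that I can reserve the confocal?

Cardiomyocyte DNA synthesis in these mice is highest around days 12–15, so your macrophage schedule would mean scanning roughly ten times as much tissue, or more. Move the daily injections, 200 µg intraperitoneally, to those four days and take hearts on day 17. Yields will still be modest, near 2% of cardiomyocyte nuclei inside the infarct and 0.5% alongside it. Dividing 200 by those fractions gives about 10,000 infarct or 40,000 border nuclei, spread across animals. Because the timing is not firmly established, check the yield in your first hearts before booking.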